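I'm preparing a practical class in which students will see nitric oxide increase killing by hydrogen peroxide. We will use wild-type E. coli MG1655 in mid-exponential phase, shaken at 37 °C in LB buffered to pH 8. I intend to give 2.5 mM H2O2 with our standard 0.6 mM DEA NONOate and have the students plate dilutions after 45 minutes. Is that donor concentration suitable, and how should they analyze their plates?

Yes, it suits this class. The donor needs reducing when catalase-deficient cells are challenged with submillimolar peroxide, where 0.6 mM misses sensitization that 0.06 mM reveals. Your students will have wild-type cells and millimolar peroxide. Killing under those conditions follows catalase inhibition, which is nearly complete at 0.6 mM and only about half at a tenth of that. Using less would weaken the demonstration.

Have each group take a starting count and split one culture into four flasks. Leave one untreated, and give the others donor, peroxide or both. Keep volumes, shaking and buffering alike, since pH and gas loss affect NO exposure.

After the plates have grown, students should divide each 45-minute count by the starting count. They then multiply the fractions for the two single treatments to obtain the survival expected from independent action. Pool the class replicates, and call the effect sensitization if survival with both agents lies below that expectation by more than the scatter.

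Go ahead with 0.6 mM in the handout.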